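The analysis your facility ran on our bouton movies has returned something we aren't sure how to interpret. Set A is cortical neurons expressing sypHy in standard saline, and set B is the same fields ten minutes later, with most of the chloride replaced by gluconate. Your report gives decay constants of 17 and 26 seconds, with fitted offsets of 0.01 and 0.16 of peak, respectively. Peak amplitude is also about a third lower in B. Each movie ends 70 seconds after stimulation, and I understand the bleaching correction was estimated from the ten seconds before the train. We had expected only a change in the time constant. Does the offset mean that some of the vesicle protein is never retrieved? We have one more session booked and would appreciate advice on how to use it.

No, the offset doesn't show that protein is never retrieved. Seventy seconds is under three time constants in B, so the fit cannot reliably separate a plateau from a slow tail. A bleaching correction extrapolated from ten seconds adds uncertainty, especially with a smaller peak.

My best bet is slower or incomplete reacidification, since retrieved sypHy stays bright until the vesicle acidifies. Low chloride slows this in glutamatergic vesicles and can make their final pH sensitive to trapped buffer, so gluconate with 20 to 25 mM HEPES can leave a real plateau. Gluconate also binds calcium, which could explain the smaller peak and alter retrieval. Because B always came second, rundown may contribute.

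I would use the session this way:

- Match free calcium beforehand, ideally with a calcium electrode, and check pH and osmolality.
- Record 30 seconds of baseline and three minutes of recovery at about 1 Hz, with equally long unstimulated movies for bleaching correction.
- In separate trials, apply pH 5.5 MES saline with matching chloride for ten seconds before stimulation and again 70 seconds afterwards. Excess signal that vanishes immediately is surface protein, while signal remaining above the first acid level is internal and incompletely acidified.
- Try both salines with 5 mM HEPES, or replace gluconate with non-buffering methanesulfonate. An offset that disappears while the slowing remains points to buffering.
- Reverse the saline order on half the coverslips and include a return to the starting saline.

If time runs short, prioritise the acid pulses, then the buffer check. Without fast perfusion, compare the fraction remaining at 60 and 180 seconds, which tests for continued recovery, though it won't locate the protein.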